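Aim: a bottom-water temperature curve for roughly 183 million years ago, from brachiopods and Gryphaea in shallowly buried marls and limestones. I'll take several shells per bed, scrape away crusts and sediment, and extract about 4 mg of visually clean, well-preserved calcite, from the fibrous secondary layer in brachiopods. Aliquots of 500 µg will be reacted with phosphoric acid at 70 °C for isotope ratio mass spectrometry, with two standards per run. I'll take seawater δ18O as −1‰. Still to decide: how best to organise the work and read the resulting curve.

Let's put the scale on the board first. One per mil in calcite is roughly 4 °C, so a warming of several degrees means a shift of about 1‰ or more, against typical analytical precision near 0.1‰. Our 4 mg supplies up to eight aliquots, so material won't run out.

Could clean-looking shells hide burial calcite? Suppose the original shell is −2‰ and the cement is −6‰. Then 5% cement shifts us by 0.2‰, under 1 °C, and faking a 4 °C excursion takes about 25% replacement concentrated in particular beds. That much would usually spoil the fibres or foliation visibly. We are using dense, low-magnesium calcite, which resists recrystallization, and shallow burial is too cool for appreciable solid-state resetting. Alteration may give us occasional outliers, but it is unlikely to create the curve.

Next comes the seawater value. Taking −1‰ is the usual ice-free convention, and a constant error of 0.5‰ moves all temperatures by about 2 °C while preserving the shape. Changing salinity matters more, but mimicking a 1‰ shift would take roughly a 15 to 20% admixture of river water. That is unlikely at the bottom of a shelf sea that keeps supporting brachiopods.

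So we can proceed as planned. We log each shell by height and taxon, avoid porous or chalky parts of Gryphaea, and examine a subset, including outliers, by electron microscopy and for manganese and iron. We mix stratigraphic levels across runs, apply one calcite equation, and plot bed means with their scatter, comparing the two groups where they overlap. We then read sustained falls in δ18O as bottom-water warming at roughly 4 °C per ‰, so that −1‰ VPDB gives about 16 °C and −2‰ about 20 °C. Shifts above roughly 0.5‰ across several beds merit interpretation, and relative changes will be firmer than absolute temperatures.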